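The zebrafish reporter fgf13a:EGFP is meant to outline the heart's pacemaker. It also marks cells of the heart's outer covering. In one double mutant these gather on and within the atrial wall, so a heart that lacks its usual pacemaker seems to have an enlarged one.

The synapsin promoter is meant to confine a delivered gene to neurons. In the newborn gerbil's inner ear, it can also drive expression in most inner hair cells, possibly because the local dose is high. Both tools select extra cells in settings that their reputations never covered.

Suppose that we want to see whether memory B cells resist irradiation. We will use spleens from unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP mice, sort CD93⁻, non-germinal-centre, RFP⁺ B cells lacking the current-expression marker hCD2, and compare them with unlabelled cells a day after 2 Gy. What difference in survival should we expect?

Here too, one label assigns identity, so whatever else carries it joins the result. RFP corresponds to the heart reporter, and naive B cells to the covering cells. Developing B cells can express enough Aicda to trigger Cre, then keep the label as they mature. Expect a diluted difference, perhaps none, even if memory cells are resistant.

In young mice, development can explain most labelled mature cells, and excluding CD93⁺ transitional cells leaves their descendants. Laboratories report mixed results, so check your colony.

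1. In each pilot mouse, divide the labelled fraction of transitional T2 cells by that of mature non-germinal-centre cells. A ratio near one means that RFP barely selects memory.
2. Within the labelled gate, sort IgM⁻IgD⁻ cells, confirmed by IgG or IgA staining.
3. Accept the loss of unswitched memory, and pool spleens if cells are scarce.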